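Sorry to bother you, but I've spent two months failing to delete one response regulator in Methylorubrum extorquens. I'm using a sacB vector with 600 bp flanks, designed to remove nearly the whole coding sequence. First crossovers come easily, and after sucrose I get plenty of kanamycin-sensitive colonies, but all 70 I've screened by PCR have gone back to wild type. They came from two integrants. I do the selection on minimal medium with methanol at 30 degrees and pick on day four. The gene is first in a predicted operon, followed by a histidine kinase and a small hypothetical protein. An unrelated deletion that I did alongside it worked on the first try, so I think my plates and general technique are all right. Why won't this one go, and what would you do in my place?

Most likely the regulator is needed on methanol, as several are in Methylorubrum, so your selection removes the mutants.

1. Repeat the outgrowth and sucrose selection on succinate (about 15 mM). Pick through day ten, including tiny colonies, then test any mutants on methanol.
2. Both integrants may favour reverting through the same flank. Use PCR to find integrants on each side, and resolve two of each.
3. Your deletion may disrupt the downstream genes. Keep it in frame, retaining the last 60 bp or so to spare the kinase's ribosome binding site.

If you still get only wild type, repeat with the regulator supplied on a plasmid with a different marker, alongside an empty-vector control. Deletion only with the extra copy is good evidence that losing the regulator alone prevents growth under those conditions. Before calling the system essential, try deleting the regulator and kinase together, since the leftover kinase might do harm by phosphorylating other regulators.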